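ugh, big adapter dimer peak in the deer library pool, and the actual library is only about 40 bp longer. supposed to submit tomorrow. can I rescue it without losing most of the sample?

Yes, most likely. With only 40 bp between them, I'd size select on a gel, since beads separate that gap poorly. Assuming the pool is amplified, process half and keep the rest as insurance.

Use a Pippin with a 3% cassette if you can borrow one. Otherwise, run 3 to 4% high-resolution agarose or a 4% E-Gel beside a 25 or 50 bp ladder, spreading the sample over several lanes to avoid overloading. Run until the bands clearly separate, then cut under blue light from just above the dimer through the top of the library. Dissolve the agarose at room temperature, column purify and elute in 15 to 20 µl.

You may lose around half of what you load. If that leaves too little, do four to six PCR cycles with the outer P5 and P7 primers and clean up. Only amplify after selection, because PCR favours the dimer. Recheck the trace and quantify, aiming for about 1% dimer or less by molarity.

If beads are your only option, try 1.0×, 1.2× and 1.4× on small aliquots and use the best ratio, twice if needed, accepting some loss of your shortest inserts.

Ring the facility before you start. They may be able to run the Pippin for you tomorrow, and often need less material than the submission form asks for.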